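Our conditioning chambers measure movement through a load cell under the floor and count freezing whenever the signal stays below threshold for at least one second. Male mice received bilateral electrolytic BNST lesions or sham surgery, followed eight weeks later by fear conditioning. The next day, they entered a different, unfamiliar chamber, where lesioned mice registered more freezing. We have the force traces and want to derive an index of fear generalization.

Begin with what the floor senses. It reports low force variation whenever a mouse stops moving, whatever the reason.

The BNST is mostly GABAergic, so an electrolytic lesion removes many inhibitory cells. Their chronic loss can make mice epileptic within one to two months, and novelty appears to provoke seizures. Recorded quiet time is therefore Q = F + A + P, where F is ordinary stillness including freezing, A is ictal arrest and P is postictal stillness.

For a session of length T, the usual index Q/T assumes that A and P are zero. Subtracting home-cage stillness cannot remove them if the new chamber brings them on. You need an independent signal from the brain during that session.

1. Check for unexplained deaths and review any footage blind to group. Grade facial movements, nodding, unilateral forelimb clonus, bilateral clonus with rearing, falling and death as modified Racine stages 1 through 6.
2. Implant frontal and parietal screws, referenced over the cerebellum, in lesioned and sham mice. Sample EEG at 1 kHz on a clock shared with video and the load cell.
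3. Record several days at home, then continue through transfer and testing in a chamber the mice have never encountered.
4. Calibrate detection against baseline and sham EEG. Examine quiet intervals for spikes and for large discharges followed by flattening.
5. Mark each seizure from onset until the EEG recovers. Let W be the total marked time and q the quiet time within it.
6. Report seizure incidence, Q/T and the filtered index (Q − q)/(T − W). A fully marked session has no filtered index.

A difference that survives filtering may still arise from chronic epilepsy, while a short negative recording can miss infrequent or deep events. The evidence rests on cell-selective ablation in male mice, and the novelty effect is unquantified, so compare seizure rates at home and in your chamber. To investigate normal BNST function, favor reversible inhibition or earlier testing, still with EEG.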